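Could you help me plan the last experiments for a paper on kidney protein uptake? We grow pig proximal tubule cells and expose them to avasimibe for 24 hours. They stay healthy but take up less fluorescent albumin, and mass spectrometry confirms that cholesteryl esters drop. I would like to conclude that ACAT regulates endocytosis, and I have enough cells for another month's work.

Writing that now could credit ACAT (SOAT) with another enzyme's effect. In activated human T cells, avasimibe also suppresses glucosylceramide synthase (GCS), changing membrane sphingolipids. The evidence is narrow and may not transfer to pig kidney cells, so test it at your dose and exposure.

1. Put most of your effort into parallel uptake assays with vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits ACAT while sparing GCS, and eliglustat selectively inhibits GCS. Keep doses non-toxic, and titrate pactimibe to match avasimibe's ester depletion.

2. In every arm, measure cholesteryl esters, free cholesterol, and plasma membrane hexosylceramide and ceramide. This also checks that both comparators behave as intended. Sphingomyelin and phosphatidylcholine cannot stand in.

3. For each independent culture, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio, which cancels membrane recovery. Values repeatedly below one suggest less GCS activity, even if ceramide stays flat. Include the GCS inhibitor D-PDMP only as a benchmark, since it can itself trap cholesterol in lysosomes.

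4. Assay the enzyme, particularly because routine hexosylceramide measurements include galactosylceramide. Combine 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, extract the lipids and develop a thin-layer plate in chloroform/methanol/water (65:25:4). Compare fluorescent glucosylceramide with vehicle and D-PDMP controls.

5. Favour ACAT if pactimibe lowers uptake with sphingolipids intact and eliglustat does not. Favour GCS if eliglustat lowers it and pactimibe does not. If both work, allow for both pathways. Knock out the implicated enzyme if you can.

Should avasimibe leave sphingolipids and GCS activity untouched, this explanation becomes unlikely. If you submit before running the controls, describe an avasimibe effect and name reduced GCS activity as a possible cause.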